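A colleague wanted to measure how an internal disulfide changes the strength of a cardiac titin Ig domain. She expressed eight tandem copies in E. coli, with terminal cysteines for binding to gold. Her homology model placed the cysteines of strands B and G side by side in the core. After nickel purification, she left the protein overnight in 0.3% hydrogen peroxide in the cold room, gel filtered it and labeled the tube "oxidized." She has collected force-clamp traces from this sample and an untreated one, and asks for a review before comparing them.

Overnight peroxide is the standard treatment for exposed thiols, but it can leave core cysteines mostly reduced even after several days. The fold probably shuts the oxidant out, so proximity in a model does not promise a bond. She may be about to compare two largely reduced samples. I recommend preparing the protein again with copper as a catalyst.

1. Exchange it into buffer without reductants or chelators, since EDTA would tie up the copper. Reserve an untreated portion.
2. Incubate overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide. This is the change that matters most, and it should oxidize the majority of domains. Try both 4 °C and room temperature, because some domains need warmth.
3. Add 20 mM TCEP for 30–60 minutes on ice. The terminal cysteines become free to bind gold again, while well-buried bonds persist.
4. Gel filter into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA.
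5. Pull treated and untreated protein. At 100–170 pN, expect steps near 26 nm from reduced domains and near 6 nm from those with a B–G bond.
6. Divide the number of shortened unfolding steps by the number of all unfolding steps to estimate conversion. If the domain has a third cysteine, exclude delayed steps near 4 or 17 nm, which come from rearrangement of the bond.

Her pulses must be strong and long enough to open the reduced domains, which can be the tougher ones. Otherwise, conversion will look better than it is.

These conditions rest on only a few titin constructs, and copper with peroxide can harm side chains. She should check intact mass and aggregation before attributing any change in strength to the disulfide.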